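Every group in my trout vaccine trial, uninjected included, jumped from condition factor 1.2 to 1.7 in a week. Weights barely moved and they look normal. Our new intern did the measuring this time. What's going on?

Almost certainly the length was measured differently, and my bet is that the intern recorded standard length, to the base of the tail, where you normally use fork or total length. Condition factor depends on length cubed, so going from 1.2 to 1.7 at the same weight needs lengths only about 11% shorter, which is roughly what leaving off the tail fin does. A 100 g trout gives 1.2 at 20.3 cm and 1.7 at 18.0 cm. With steady weights and the same shift in uninjected fish, nothing here suggests a health or vaccine problem.

The next possibility is a fixed offset, such as a ruler that has slipped on the board or a snout placed somewhere other than zero. Compare the raw lengths from the two weeks. A different landmark takes about the same percentage off small and large fish, whereas an offset takes off the same number of millimetres. If the lengths haven't dropped at all, check the spreadsheet formula, which should be 100 times weight in grams divided by the cube of length in centimetres.

The quickest test is to have the intern and your usual measurer independently measure the same ten anaesthetised fish on the same board. Ask the intern to do exactly what they did last time, before you explain anything, and you will probably see the answer on the first fish.

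You can probably rescue the data if the method was consistent. Measure 20 to 30 fish both ways across the size range, regress your usual length on the intern's, and convert that week's values. Keep the originals and mark the corrected ones as estimates. If the differences are erratic, keep the weights and treat that week's lengths as missing, or remeasure at the next handling.

To stop it recurring, tape a picture of the correct landmark to the board and name the measurement in the column heading, since "length" alone can reasonably mean three things.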